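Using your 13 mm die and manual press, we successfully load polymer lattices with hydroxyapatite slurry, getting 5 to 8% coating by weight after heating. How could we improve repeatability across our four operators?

I'd first standardise how fast and how far everyone presses, since that is probably where your operators differ most. Use a spacer as a hard stop, time the stroke, and fix the hold, perhaps at 30 seconds. Copy the settings from a good current run, because your process already works. If your die lets water escape, watch for anyone easing the plunger down, as a slow stroke can leave less coating at the same force, probably because the slurry drains and stiffens before it gets in.

Next, fix how excess slurry comes off, which can matter as much as the pressing. A brief spin at a set speed and time is more repeatable than blotting or shaking. If your heating step melts the polymer, though, leave the packed powder on to support the struts and wash it off for a fixed time afterwards. Make the slurry by weight, keep it covered, remix it before each sample and weigh the same dose into a clean, dry die. Use one heating schedule and cool samples in a desiccator before weighing.

To see where the spread comes from, have each operator coat five lattices from the same print and slurry batches, in mixed order. Weigh them bare, wet and after heating. If the operators' averages differ, watch each other work and put the best technique on a one-page checklist. If everyone scatters equally, look at lattice variation, settling and weighing instead.

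Include a few uncoated lattices in each oven run to correct for polymer weight loss. On a 100 mg lattice, just 1 mg shifts your result by a percentage point.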